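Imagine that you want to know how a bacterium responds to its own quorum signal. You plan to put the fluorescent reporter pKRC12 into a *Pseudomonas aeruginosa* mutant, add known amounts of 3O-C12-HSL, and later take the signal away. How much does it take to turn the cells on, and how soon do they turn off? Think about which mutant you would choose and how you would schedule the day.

The plasmid map invites two shortcuts. It shows lasR, so you might delete the host's copy. It shows a degradation tag on GFP, so you might expect the glow to vanish promptly.

In strain PUPa3, both shortcuts fail. Without chromosomal lasR, you get no detectable fluorescence, even with plenty of signal. With it, cells taken out of 1 µM stay bright for roughly five hours and need many more to fade.

Labs don't all get the same results, and the Plac-lasR cassette does work in certain clinical mutants. So before trusting it, compare your lasR deletion with a ΔlasI host, with and without signal, for six hours or longer.

Sensitivity varies too. Space your first doses logarithmically from about 1 nM to at least 10 µM, make sure the curve flattens, and then fill in around its midpoint. Next, wash weakly and strongly induced cells into fresh medium and time their return to baseline. Let that set your schedule.

Until the cassette has proved itself in your strain, choose the ΔlasI mutant that keeps its own lasR.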